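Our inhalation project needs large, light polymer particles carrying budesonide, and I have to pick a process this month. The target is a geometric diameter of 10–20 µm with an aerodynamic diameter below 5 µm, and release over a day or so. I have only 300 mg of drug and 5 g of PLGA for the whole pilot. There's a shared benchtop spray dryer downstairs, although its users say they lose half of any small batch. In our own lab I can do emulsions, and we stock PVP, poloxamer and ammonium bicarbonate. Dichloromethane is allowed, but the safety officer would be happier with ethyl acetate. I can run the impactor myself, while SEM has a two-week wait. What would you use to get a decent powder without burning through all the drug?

I'd use a double emulsion with ammonium bicarbonate and optimize it on blanks, since spray drying would cost too much drug. Start with dichloromethane, which dissolves budesonide well and makes pores easier to control.

1. Dissolve 200 mg of PLGA, ideally low molecular weight 50:50, in 4 mL of solvent. Emulsify in 0.8 mL of fresh 2% bicarbonate on ice.
2. Homogenize into 40 mL of 1% PVA at about 4,000 rpm, adjusting speed for size. Poloxamer can substitute, but stabilizes less well. Dilute with 80 mL of water, stir for three hours, wash and freeze-dry.
3. Screen about six blanks with 1–5% bicarbonate, using light microscopy and tapped density. Aim below 0.1 g/mL and near 10–15 µm, because 20 µm particles must be exceptionally light.
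4. Load the best two with 10–20 mg of budesonide in the organic phase. Measure actual loading and check for free crystals, since drug escapes into the bath.
5. Run the impactor with coated stages to prevent bounce, and test release under sink conditions.

Five loaded batches will use at most a third of your drug. If release is too fast, reduce the bicarbonate, and if too slow, try 10–20% PVP in the polymer. Should ethyl acetate become mandatory, presaturate the first bath with it and reoptimize on blanks. Book the SEM now.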